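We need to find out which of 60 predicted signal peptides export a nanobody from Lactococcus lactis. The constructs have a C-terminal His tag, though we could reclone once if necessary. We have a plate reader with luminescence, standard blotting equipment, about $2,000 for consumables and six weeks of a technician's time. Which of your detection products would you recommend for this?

I'd use Promega's Nano-Glo HiBiT Extracellular Detection System (I'm not a supplier myself). It detects an 11-residue tag directly in culture medium, without washes, and is sensitive enough to rank weak exporters. It justifies your one recloning, provided you can do all 60 with shared primers. Allow several hundred dollars for reagent, and price cloning and sequencing first, since they will take most of the rest.

1. In weeks 1 to 3, add a short linker and HiBiT to the C terminus, keeping the His tag, and verify the constructs. Include a nanobody without a signal peptide to measure leakage, a Usp45 signal peptide benchmark, and empty vector. Check Promega's terms for synthesizing the tag.
2. Meanwhile, pilot the controls. If you use nisin induction, start with 1 ng/mL at an OD600 of about 0.5 and harvest after three hours.
3. In week 4, grow three cultures per construct in deep-well plates, record OD600, and pellet the cells. Dilute supernatants at least tenfold in PBS with 0.1% BSA, since acidic, colored medium suppresses the signal. Mix 25 µL with 25 µL of reagent in white plates and read after ten minutes, checking linearity with a second dilution.
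4. In week 5, repeat the best ten, ranking by signal per OD and total yield. Count export only where the signal clearly exceeds the leakage control, and be wary of poor growers, which may be lysing.
5. In week 6, run anti-His westerns on the winners' pellets and supernatants to check size and processing, and test antigen binding if possible.

If recloning looks too slow or expensive, dot blot the existing supernatants onto nitrocellulose and probe with anti-His. This is cheaper and should find strong exporters, though weak ones may need TCA precipitation. If you have purified antigen, an ELISA with anti-His detection also avoids recloning, and is the better choice when functional yield matters most.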